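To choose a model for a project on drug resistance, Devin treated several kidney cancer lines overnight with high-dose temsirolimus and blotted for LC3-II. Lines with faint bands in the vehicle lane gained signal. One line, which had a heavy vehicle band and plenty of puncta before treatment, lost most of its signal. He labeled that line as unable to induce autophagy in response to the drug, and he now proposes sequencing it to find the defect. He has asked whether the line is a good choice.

The blot does not yet justify the label or the sequencing. LC3-II abundance is roughly its formation rate divided by its clearance rate constant. When basal flux is high, an active mTOR inhibitor can increase clearance more than formation, so Devin's supposedly defective line may be responding vigorously. This behavior has narrow support, from one line at a high dose, and needs testing in his.

He should first establish each line's direction of response with trusted drug, holding dose, time, medium and subconfluent density constant. He should compare vehicle, drug, 40 µM chloroquine and the combination at about 12 hours, checking viability because the combination can kill by 18 hours. Loss of phospho-S6 relative to total S6, judged without chloroquine, will confirm mTOR inhibition.

If chloroquine alone accumulates LC3-II and also prevents the drug-induced fall, the loss depends on lysosomal clearance. More LC3-II per actin with the combination than with chloroquine alone would show increased formation too. In that case the line induces autophagy and is the wrong model for a defect.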